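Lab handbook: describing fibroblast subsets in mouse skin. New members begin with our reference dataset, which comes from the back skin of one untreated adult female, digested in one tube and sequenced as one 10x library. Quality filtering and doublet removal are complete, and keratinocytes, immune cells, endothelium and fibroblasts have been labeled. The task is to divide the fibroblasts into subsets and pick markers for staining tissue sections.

1. Confirm how many libraries contribute cells. When several are merged, genes such as Cmss1 and Cdk8 can be high across every cell type in one of them and distort the subclusters. That calls for screening unrelated cell types for a shared shift and excluding the culprits with Gm42418 and Malat1. This dataset is a single library, so no such split can occur and there is nothing to screen. Proceed normally.

2. Subset the fibroblasts and recalculate variable genes, because the original set mostly distinguishes major lineages.

3. Remove the routine mitochondrial, ribosomal and dissociation genes from that set and keep the top 2,000. Cell quality and digestion stress vary even within one tube.

4. Scale, run PCA and cluster at several resolutions. Favor groups that persist and have coherent markers, since a high enough resolution will divide any population.

5. Choose markers detected in most cells of one subset and few other skin cells. Stain sections from additional mice, because one animal cannot show how general a subset is.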